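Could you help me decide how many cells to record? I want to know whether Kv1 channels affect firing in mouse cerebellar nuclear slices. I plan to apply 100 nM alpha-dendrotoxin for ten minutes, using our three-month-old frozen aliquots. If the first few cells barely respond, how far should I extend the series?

The natural move is to add cells, but that cannot correct for weak toxin, and frozen dendrotoxin appears to fade over weeks in this preparation even when properly aliquoted. Threshold normally drops only about 1.5 to 4 mV on average, so a reduced effect is easily missed.

Dissolve new toxin and aim to finish within roughly four weeks. Compare averaged spikes within each cell, injecting current to match the voltage between spikes. Draw no conclusion from a null with the old aliquots, and repeat those recordings with the new solution.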